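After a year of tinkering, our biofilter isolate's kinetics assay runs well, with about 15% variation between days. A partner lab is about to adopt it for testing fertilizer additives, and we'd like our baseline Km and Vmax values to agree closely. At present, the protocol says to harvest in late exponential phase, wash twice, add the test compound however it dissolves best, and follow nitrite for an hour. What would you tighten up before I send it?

I'd tighten "however it dissolves best" first, and require solvent-free baselines. Even 0.1% DMSO can lower both Km and Vmax in ammonia-oxidizing bacteria without affecting growth. This may not hold for your isolate, so check with paired curves with and without solvent. Specify water where possible, otherwise one validated solvent at a fixed, minimal concentration, with both vehicle and solvent-free controls.

Next, fix the buffer, pH and temperature, since 0.3 pH units roughly doubles free ammonia, and state whether Km means free ammonia or total ammonium. Define harvest by a nitrite range, and specify wash conditions, time to assay, cell density, normalization and shaking. List about eight substrate concentrations spanning Km and reaching saturation, with five time points each.

Finally, send the same culture, a nitrite standard and your fitting spreadsheet. Have both labs run three independent baselines plus a reference inhibitor such as allylthiourea, aiming for means within about 20%.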